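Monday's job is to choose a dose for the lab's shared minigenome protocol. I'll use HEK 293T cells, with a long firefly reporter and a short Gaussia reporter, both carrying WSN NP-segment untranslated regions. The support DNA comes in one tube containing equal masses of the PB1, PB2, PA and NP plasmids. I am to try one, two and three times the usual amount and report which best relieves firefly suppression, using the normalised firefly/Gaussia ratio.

First I need to decide whether the ratio answers the question. I know one way it misleads in this assay. When the polymerase plasmids go up and NP stays behind, raw expression falls, firefly especially, even as the ratio moves towards balance. A shortage of NP that hurts the longer template more is one possible explanation.

Could that happen in this series? All four support plasmids come out of the same tube, so tripling the polymerase plasmids triples NP as well. No well gets extra polymerase alone. With these cells and these reporters, changing all four together makes the ratio track raw firefly, and that holds whatever causes the polymerase-only effect. The requested readout is the right one.

That leaves the ordinary steps.

1. I'll seed a 96-well plate and use 200, 400 or 600 ng of the support mixture per well. That supplies 50, 100 or 150 ng of each plasmid.

2. For each dose, I'll set up firefly alone, Gaussia alone and both together, using 50 ng of each reporter included. Each combination gets four replicate wells, making 36 in all.

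3. I'll bring every well to 700 ng of DNA with pUC18, matching the fullest wells.

4. At 24 hours, I'll read both luciferases and average the replicates.

5. At each dose, I'll divide firefly/Gaussia from the co-transfected wells by firefly/Gaussia from the singly transfected wells. A value near one means that the reporters are balanced, and a small value means that firefly is suppressed.

I expect the ratio to climb as the support mixture increases, though it need not reach one. I'll plot it against dose and put the dose with the highest normalised ratio into the shared protocol.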